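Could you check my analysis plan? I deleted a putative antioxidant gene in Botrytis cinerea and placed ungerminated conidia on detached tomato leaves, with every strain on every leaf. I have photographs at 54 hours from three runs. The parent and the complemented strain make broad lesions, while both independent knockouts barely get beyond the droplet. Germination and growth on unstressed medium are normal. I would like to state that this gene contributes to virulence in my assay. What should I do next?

You can go ahead with the standard comparison of mutant and parent.

The worry with detached tomato leaves arises when an antioxidant mutant looks normal or only slightly impaired. That tissue can conceal defects that appear on attached leaves of other plants, so a negative result calls for several hosts tested together. Your knockouts barely leave the droplet. The assay has already exposed the defect, and an additional host could not undo that observation.

1. Measure the infected area in each photograph, preferably with the strain labels hidden. Subtract the area of the inoculation droplet so that you count only outward spread.

2. Divide each value by the parent's mean from the same run. This puts runs with different overall disease levels on a common scale.

3. Count the inoculations that formed lesions and report that fraction for each strain. State how failed inoculations entered your size analysis, since silently discarding them would flatter the knockouts.

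4. Fit lesion size to strain, accounting for run, source plant and leaf. Spots sharing a leaf are not independent replicates. With one host, there is no host interaction to estimate.

5. Compare each knockout and the complemented strain with the parent, giving effect sizes and confidence intervals. Keep the two knockouts separate so that readers can see their agreement.

6. Show the germination and growth data alongside the lesions. Together with complementation, they argue against general sickness or an unrelated mutation.

If the estimates bear out the photographs, write that the gene is required for full virulence on detached tomato leaves. That sentence makes no claim about the size of the effect elsewhere or about the plant's oxidative burst as its cause, so your existing experiment is enough to support it.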